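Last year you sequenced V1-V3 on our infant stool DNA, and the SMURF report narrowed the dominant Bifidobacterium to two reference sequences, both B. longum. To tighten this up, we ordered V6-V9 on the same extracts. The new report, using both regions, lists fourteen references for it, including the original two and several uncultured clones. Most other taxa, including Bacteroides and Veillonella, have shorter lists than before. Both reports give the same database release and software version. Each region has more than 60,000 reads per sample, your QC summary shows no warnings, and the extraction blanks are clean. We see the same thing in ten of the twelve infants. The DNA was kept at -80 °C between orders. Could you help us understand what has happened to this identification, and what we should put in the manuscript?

The identification is very probably still B. longum. SMURF fits read counts rather than intersecting candidate lists, so a second region can shorten most lists while lengthening others. Common V1 forward primers amplify Bifidobacterium poorly, and the model has most likely explained the surplus V6-V9 reads by adding references represented only there, such as partial sequences or those lacking a recognisable V1-V3 primer site. Sequencing errors can also recruit near-identical references.

A much higher Bifidobacterium fraction in the V6-V9 reads would support primer bias. Also align all fourteen references and inspect their V1-V3 coverage and primer sites. If the additions lack that region, rerun with references covering both regions, checking that no important taxa are lost. If they should amplify there but clearly differ from your reads, we should examine how the regions were combined.

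Then compare reconstructions from each region alone and both together, using identical settings and counting every B. longum group. Take the least ambiguous list as provisional. Shorter is not necessarily correct, so compare the dominant reads from each region directly with those candidates and type strains. None of this needs further sequencing.

If those checks agree, you could write: "The dominant Bifidobacterium was assigned to B. longum using V1-V3 (two candidate references), with V6-V9 consistent with this assignment. Joint reconstruction returned fourteen candidates, including these two." Describe any database filtering and put all three lists in the supplement. Avoid naming a subspecies, because 16S does not reliably separate infantis from longum. That would take subspecies-specific qPCR on your remaining extracts.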